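Inactive tetanus toxin is meant to show how flies behave when their neurons haven't been silenced by the active form. I read today that it can itself blunt larval attraction to pheromones, perhaps through indirect toxicity. Against that baseline, the full deficit looks too small.

Then I read about DMSO and polyethylene glycol, used to dissolve drugs for infected mice. These solvents can curb bacteria and inflammation unaided, leaving the drug less to improve. Both controls quietly do some of the treatment's work, and it takes a plainer group to reveal it.

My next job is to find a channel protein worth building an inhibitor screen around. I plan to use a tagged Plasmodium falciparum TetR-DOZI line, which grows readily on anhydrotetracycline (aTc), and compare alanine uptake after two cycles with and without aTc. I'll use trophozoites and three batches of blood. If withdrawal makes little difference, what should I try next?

My reference would also be a treated sample, and any loss it shares with the test sample would go unseen. The aTc culture is my inactive toxin, or my solvent group. It might already be impaired, probably from incomplete rescue of translation, and I could discard a useful target.

Unlike a solvent, the engineering can't be left out of the line, so I need a reference outside it. Before trying longer withdrawal, I'll measure initial uptake per cell beside the unmodified parent, both with and without aTc. Good growth doesn't exclude two defective arms, and their ratio can't tell me that normal protein levels are unnecessary. If both fall below the parent, I'll record the line as impaired, check independent clones and a tag-only control, and test the protein's contribution with a knockout.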